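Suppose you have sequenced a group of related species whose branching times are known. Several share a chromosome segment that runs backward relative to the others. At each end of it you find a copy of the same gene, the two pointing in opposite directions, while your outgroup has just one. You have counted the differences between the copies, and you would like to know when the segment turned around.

Start with who carries it. Barring ancestral polymorphism, the inversion arose after the carriers split from their nearest noncarriers and before they split from each other. Report that window.

Why not use your count? Inversions can break between old tandem duplicates and flip one away, too often for us to assume a single event. Your outgroup may simply predate the duplication. So divergence, divided by twice the neutral rate, gives an approximate maximum, assuming no later gene conversion. Accept it as the date only when it fits the window and the ends show staggered breaks, through shared intergenic DNA and truncated genes.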